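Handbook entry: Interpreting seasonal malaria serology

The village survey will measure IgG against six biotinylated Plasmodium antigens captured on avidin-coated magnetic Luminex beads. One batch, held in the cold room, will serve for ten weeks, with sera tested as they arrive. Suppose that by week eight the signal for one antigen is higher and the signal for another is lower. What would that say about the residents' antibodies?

Reading these shifts as antibody changes overlooks the beads. Weeks of refrigeration can raise or lower signals from HIV and SIV antigen beads, especially biotinylated ones, so check that risk for Plasmodium.

1. Immediately after coupling, freeze single-use aliquots at −80°C in PBS with BSA, Tween-20 and azide, as the first remedy to try. Refrigerate some for comparison.
2. Compare both against freshly thawed control serum at 24 hours to detect freezing damage.
3. Repeat at four to six weeks, adding newly coupled beads to reveal whether either set moved.
4. Interpret seasonal trends only from beads that held steady.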